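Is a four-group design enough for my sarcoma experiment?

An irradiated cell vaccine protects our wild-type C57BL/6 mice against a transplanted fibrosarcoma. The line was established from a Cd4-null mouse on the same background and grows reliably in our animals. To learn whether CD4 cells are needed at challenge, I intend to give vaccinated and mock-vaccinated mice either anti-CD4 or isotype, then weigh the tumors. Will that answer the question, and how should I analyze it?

Yes, that design will do. Antibody depletion becomes misleading when the tumor expresses the target, since the antibody may then restrain the tumor and disguise a loss of immunity. Your line came from a mouse without a functional Cd4 gene, so it cannot make CD4 in culture or in a recipient. You can run the ordinary experiment.

1. Randomize mice among your four groups, choosing group sizes from the variation in tumor weight you normally see. Finish vaccination before giving antibody, since your question concerns the response at challenge.

2. Begin anti-CD4 a couple of days before injecting tumor, using an established dose for your clone. Give the isotype at the same dose and times, and continue both during tumor growth.

3. Confirm depletion in blood around challenge and again later. Use a detection clone that the injected antibody does not block, and adjust dosing if the cells return.

4. Challenge all groups from one cell preparation. Weigh tumors on a common day chosen to fall before your humane limits, with the person weighing them unaware of the groups. Decide beforehand how you will handle undetectable tumors, because zero has no logarithm.

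5. Check that mock-vaccinated, depleted mice grew tumors well above the detection limit, so that there is room to see protection.

6. For each antibody, subtract the mean log weight of the vaccinated group from that of the mock group. This is the protection under that antibody. Then subtract protection under anti-CD4 from protection under isotype to obtain the CD4 contribution. The interaction term in a two-way model of log weight provides its confidence interval.

A clearly positive contribution means that CD4 cells support protection at challenge. A value near zero with a narrow interval means that protection at that stage holds up without them.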